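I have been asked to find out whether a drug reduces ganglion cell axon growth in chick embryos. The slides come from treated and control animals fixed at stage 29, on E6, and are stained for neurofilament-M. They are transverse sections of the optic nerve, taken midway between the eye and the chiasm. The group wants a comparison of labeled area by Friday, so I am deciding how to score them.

Most people would simply threshold the neurofilament-M signal and measure its area. Is that safe at this age? Within the retina, precursors of all neuronal types briefly carry this protein, and identifying ganglion cells would require Islet1 with Prox1 and choline acetyltransferase exclusions. My sections are from the optic nerve, though. Those precursors stay inside the eye, and the axons leaving it belong to ganglion cells.

I will go ahead with the existing stain, blind the images, apply one threshold and compare labeled area with each embryo as a replicate.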